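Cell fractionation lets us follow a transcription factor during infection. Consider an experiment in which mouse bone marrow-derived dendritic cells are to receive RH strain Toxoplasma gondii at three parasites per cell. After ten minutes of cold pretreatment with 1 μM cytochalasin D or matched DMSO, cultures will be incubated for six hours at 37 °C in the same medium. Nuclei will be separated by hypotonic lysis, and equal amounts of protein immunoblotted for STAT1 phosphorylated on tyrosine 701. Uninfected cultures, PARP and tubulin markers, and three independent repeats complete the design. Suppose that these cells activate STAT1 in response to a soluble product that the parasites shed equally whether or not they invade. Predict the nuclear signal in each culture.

Cytochalasin D stops the actin-driven motility that Toxoplasma needs to invade, but on your assumption the soluble activator reaches the dendritic cells equally in both infected cultures.

The drug also disrupts host actin throughout the six hours, so you might worry that it blocks the response itself and mimics a need for invasion. To do that, it would have to remove most STAT1 phosphorylation or import. Signalling from surface receptors through JAKs doesn't generally require intact actin filaments, and phosphorylated STAT1 enters the nucleus through importins and Ran. A modest change is plausible at 1 μM, but abolition is unlikely. A brief interferon-γ treatment with and without the drug would check this if your band unexpectedly vanished.

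Invasion could also affect how long the signal lasts. Intracellular parasites can hold activated STAT1 on chromatin through TgIST, and ROP16 can add to its phosphorylation, so the DMSO band may be stronger at six hours. That would alter the ratio, but wouldn't remove the response to a product that remains in the medium.

You should therefore expect a clear nuclear phospho-Y701 STAT1 band in both parasite-exposed cultures, with DMSO and with cytochalasin D, and little or none in uninfected cultures with either treatment. The soluble product alone predicts similar intensities, although the invaded culture may have some extra signal. PARP should be comparable across the nuclear lanes, with tubulin largely absent. Persistence of the band under cytochalasin D is the result that would show invasion to be unnecessary.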